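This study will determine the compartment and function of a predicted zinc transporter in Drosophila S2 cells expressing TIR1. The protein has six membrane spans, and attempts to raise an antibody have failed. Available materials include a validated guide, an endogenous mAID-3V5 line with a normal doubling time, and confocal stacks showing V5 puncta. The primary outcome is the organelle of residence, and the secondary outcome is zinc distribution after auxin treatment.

Location will be assigned by marker co-staining in a second, matched knock-in carrying only V5. Degron fusions can stall largely in transit while enough protein arrives to support growth. In both untreated lines, we will calculate each cell's fraction of background-subtracted signal in the endoplasmic reticulum, Golgi and candidate destinations. Differences exceeding clonal variation will provisionally be resolved in favor of V5 alone, pending another tag position. Because evidence for this effect is limited, we will test for it directly. The degron line will serve for depletion after that comparison.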